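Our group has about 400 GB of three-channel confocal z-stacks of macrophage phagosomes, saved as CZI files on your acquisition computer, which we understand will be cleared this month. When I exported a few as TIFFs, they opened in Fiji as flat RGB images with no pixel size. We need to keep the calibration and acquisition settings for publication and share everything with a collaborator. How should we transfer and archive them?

Copy the original CZI files and make those your archive, since they hold the calibration and acquisition settings. Your TIFFs were probably exported as display images, which leaves the originals untouched.

1. Ask us to hold your folder until you have verified the transfer, and confirm the deletion date.
2. Copy everything to institutional storage with a restartable tool such as Robocopy, keeping names and folders intact. Allow one to two hours over gigabit Ethernet, or use a 1 TB external SSD if facility rules permit.
3. Compare SHA-256 checksums between source and copy, then keep a second copy elsewhere and make both read-only.
4. Open several stacks in Fiji through the Bio-Formats Importer, choosing Hyperstack and Display metadata. Check for three channels and all slices, and confirm pixel size and z-step under Image Properties.
5. Add a README linking filenames to samples, stains, treatments and replicates, which the microscope doesn't record.
6. Send the CZIs, README and checksums through Globus or your institution's transfer service. Your collaborator can use Fiji or the free ZEN lite.

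If anyone needs TIFFs, export OME-TIFFs with Bio-Formats, which preserves channels, bit depth and calibration but may omit some Zeiss settings. For publication, the BioImage Archive will host the raw data free and provide an accession number.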